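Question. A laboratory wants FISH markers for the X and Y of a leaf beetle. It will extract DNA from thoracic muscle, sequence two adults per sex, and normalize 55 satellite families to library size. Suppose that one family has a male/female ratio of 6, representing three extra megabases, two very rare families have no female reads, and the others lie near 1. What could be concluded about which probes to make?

Model answer. Each figure merges many locations and represents very few individuals. In such data, an excess can't be assigned to any one location, and equality overall doesn't imply equality in each.

The sixfold family might be on Y, but these males might instead carry a large autosomal array. Three megabases is no protection, since polymorphisms can be that big. The families near 1 may include Y blocks masked by autosomal copies, or equal arrays placed differently on X and Y. Declaring one winner and 52 failures would overrate the first and could waste the best markers.

The ratios therefore nominate candidates, but exclude none. Try the sixfold family first among the biased ones, and keep both rare families, which could be Y-exclusive, although the precedent is thin and comes from a W. Give at least as many probes to highly and moderately abundant tandem families, irrespective of ratio. Then compare the position and number of sites in several beetles of each sex, including the sequenced ones if possible.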